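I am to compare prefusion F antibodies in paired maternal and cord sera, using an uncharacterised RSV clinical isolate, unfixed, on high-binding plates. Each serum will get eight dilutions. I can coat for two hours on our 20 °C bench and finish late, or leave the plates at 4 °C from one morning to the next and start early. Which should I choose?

The second schedule assumes that a supposedly gentle temperature is gentle to every component. But tolerances differ, and one structure can vanish among unharmed neighbours. In protein blotting, mere warming to 37 °C can erase a hydrophobic protein's band, probably through aggregation, while controls look normal.

My vulnerable component is prefusion F, and losing it would probably lower both sets of titres. Oddly, many RSV isolates are less stable refrigerated than at 20 °C. A sensitive one loses much of its prefusion signal within a day, though total F holds steady.

With this isolate untested, I'll coat on the bench, block and continue immediately. Every plate gets triplicate AM22 wells for prefusion F and matching palivizumab wells for total F.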